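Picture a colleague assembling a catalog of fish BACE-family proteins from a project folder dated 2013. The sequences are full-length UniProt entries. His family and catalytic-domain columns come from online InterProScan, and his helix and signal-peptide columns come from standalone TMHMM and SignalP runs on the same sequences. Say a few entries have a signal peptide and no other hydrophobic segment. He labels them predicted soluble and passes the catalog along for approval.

The labels are sound. The date and the source of the sequences do bring a real problem to mind: around 2013, InterProScan's online service would omit terminal transmembrane helices from BACE-family proteins identical to UniProt entries. Someone reading anchors from those reports could mistake a membrane protein for a soluble one, and would need direct predictions or a resubmission with one residue altered.

In this catalog, however, the helix calls already come from TMHMM itself, with SignalP run alongside it. InterProScan contributes only the family names and domain positions. Anything missing from its transmembrane output has no path into the column on which he bases the decision.

His reading of the predictions is also appropriate. The sequences are complete, a transmembrane predictor has examined each of them, and the entries in question have no helix following the catalytic domain. Their N-terminal signal peptides are rightly not counted as anchors, and "predicted soluble" says just what this evidence supports.

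Approve the catalog as it stands, and let him carry on with those assignments.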